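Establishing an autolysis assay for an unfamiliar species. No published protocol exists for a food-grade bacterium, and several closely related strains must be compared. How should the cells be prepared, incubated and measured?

Start by following the turbidity of washed cells in detergent-free buffer, and settle the conditions in a small pilot with two or three strains before comparing them all.

Grow the strains in one batch of their usual medium at their preferred temperature. Run growth curves first so that you can harvest each at the same stage, ideally mid-exponential, because growth phase can outweigh strain differences. Spin at about 4,000 g for ten minutes, wash once or twice in cold assay buffer, and resuspend to an OD600 of 0.6 to 0.8. Keep handling brief and uniform, and avoid water washes, which can start lysis.

Use 50 mM potassium phosphate at pH 6.5 as your starting buffer. Run it at the growth optimum and a moderately higher temperature (30 and 37 °C for a lactococcus, for example), each with and without 0.01 to 0.05% Triton X-100. Plain buffer at the optimum can give too little lysis to separate strains, while detergent can erase real differences by permeabilising the membrane. Warm buffer without detergent may avoid both problems, though you will need to check that for your species. In the pilot, also compare roughly pH 5.5, 6.5 and 7.5, with and without salt at the level found in the intended food, and include stationary cells. Choose conditions that give steady, measurable lysis, and check any difference under conditions that resemble the application. If little happens, extend the run to 48 hours.

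Load 200 µL per well, seal the plate and read every 15 minutes for 24 hours, shaking before each reading. Use triplicate wells from at least three cultures grown on separate days, with every strain on each plate. Include buffer blanks and, if there is room, heat-inactivated cells, treated for about 15 minutes at 95 °C, to reveal settling or other nonenzymatic changes. For strains that clump, tubes vortexed before reading work better.

Plot the percentage of initial OD remaining, and report the maximum rate and the loss at a fixed time, treating each culture as one replicate. Confirm the ranking by microscopy and by release of DNA or a cytoplasmic enzyme such as lactate dehydrogenase, relative to fully disrupted cells. Plate counts alone will mislead, since cells can die without lysing.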